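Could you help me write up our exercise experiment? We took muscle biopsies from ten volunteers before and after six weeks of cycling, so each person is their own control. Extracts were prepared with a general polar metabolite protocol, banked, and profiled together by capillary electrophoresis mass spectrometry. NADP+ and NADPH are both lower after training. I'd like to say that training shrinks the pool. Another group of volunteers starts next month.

Make that claim wait for next month's biopsies. Training may change how these fragile cofactors survive extraction, which neither pairing nor electrophoresis corrects. The direction could be wrong, though evidence on how often is thin.

Check whether precursors and pentose phosphate intermediates fit a decline. Then snap-freeze the new biopsies, pulverize them cold, extract briefly in cold acidified solvent and neutralize promptly. Quantify both forms that day by calibrated, targeted LC-MS. Verify with separate spikes that recovery matches in trained and untrained muscle. Report the paired change in summed moles per milligram of protein.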